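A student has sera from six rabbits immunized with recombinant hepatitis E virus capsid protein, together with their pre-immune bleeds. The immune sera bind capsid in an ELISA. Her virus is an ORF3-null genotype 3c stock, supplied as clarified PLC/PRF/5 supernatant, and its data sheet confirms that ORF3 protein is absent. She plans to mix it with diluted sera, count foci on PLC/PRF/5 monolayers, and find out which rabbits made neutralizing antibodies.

**1. Can her antibodies reach the capsid in this stock?**

She should assume they cannot. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release the mutant at near wild-type RNA levels, still wrapped in membrane. Even a serum with a titer in the thousands could appear negative. Pelleting leaves that membrane in place.

**2. What should she do before adding serum?**

She should strip the stock as she would wild type. She adds one volume of 10% (w/v) sodium deoxycholate to nine of supernatant and incubates for 2 hours at 37°C. She then spins it through a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes, keeping the retained virus. After checking that identically processed medium is harmless to her cells, she retitrates and doses by focus-forming units.

**3. How can she tell whether her stock was shielded?**

She should run known positive and negative sera against treated and mock-treated aliquots. Dose-dependent neutralization that appears only after treatment indicates shielding. This check matters because the evidence for the retained envelope covers only one strain.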